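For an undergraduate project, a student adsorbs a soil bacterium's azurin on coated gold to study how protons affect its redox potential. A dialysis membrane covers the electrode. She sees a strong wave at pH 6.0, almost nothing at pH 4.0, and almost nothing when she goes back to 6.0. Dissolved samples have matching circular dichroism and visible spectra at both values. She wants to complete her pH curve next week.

**Why did the solution spectra fail to predict this?**

They report on free protein. Acid and a surface together can permanently inactivate a protein that withstands either separately. The membrane makes escape unlikely, so the azurin may still be attached but structurally altered. The residual wave provides no trustworthy midpoint.

**How should she organise next week's measurements?**

She should abandon that film and gather her key data at 6.0. She should then test 5.5, 5.0 and 4.5 on separate new films, bringing each back to 6.0. Recovery equals the baseline-corrected peak area afterwards divided by the area beforehand. A pH is usable if its wave is clear and recovery matches that of a film given the same buffer changes without acid. A different coating would require a new series.

**How could she test the explanation?**

She can add salt, since restored peaks would suggest reversible electrostatics. Surface infrared amide bands would show that protein remains. Shifted bands together with lost electroactivity would support distortion without proving it, because orientation also affects them.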